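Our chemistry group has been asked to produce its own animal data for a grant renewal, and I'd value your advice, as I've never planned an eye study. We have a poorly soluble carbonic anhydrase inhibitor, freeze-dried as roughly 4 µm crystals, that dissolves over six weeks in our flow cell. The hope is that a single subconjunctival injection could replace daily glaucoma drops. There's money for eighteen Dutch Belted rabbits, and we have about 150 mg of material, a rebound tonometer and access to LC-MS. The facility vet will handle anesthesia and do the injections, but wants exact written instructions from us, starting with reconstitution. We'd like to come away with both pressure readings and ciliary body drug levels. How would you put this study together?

I'd inject one eye per rabbit, giving twelve drug and six vehicle, and euthanize four treated animals each on days 7, 21 and 42, with controls on day 42. Get ethics approval covering analgesia and stopping criteria.

Prepare fourteen sterile, endotoxin-tested 8 mg conical vials, leaving 38 mg for testing and standards. Rehearse these instructions and assay the delivered dose first: "Add 0.1 mL sterile saline containing 0.5% carboxymethylcellulose and 0.02% polysorbate 80. Vortex until uniform. Immediately inject 50 µL (about 4 mg) superotemporally under the conjunctiva, 2 to 3 mm behind the limbus, using a low dead space 27G syringe. Wait 30 seconds, withdraw and record any reflux."

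Use the smallest volume that delivers the dose reproducibly in rehearsal, diluting only if it clogs or underdelivers. A compact depot can get more drug into the eye than a large, dilute bleb, possibly by losing less to conjunctival vessels and lymphatics, though the gain for ciliary body is uncertain.

Acclimate the rabbits to tonometry for two weeks. Confirm they respond to 2% dorzolamide, your benchmark, then wash out for a week. Measure both eyes awake and masked, at fixed times, at baseline, days 1, 3 and 7, then twice weekly, scoring irritation too. Expect only 2 to 3 mmHg of lowering, so late readings will be exploratory. If pressure matters most, skip the day 7 harvest and keep eight until day 42.

Collect iris and ciliary body and aqueous from both eyes, the residual depot, and whole blood, since these inhibitors accumulate in red cells. Remove the depot first and change instruments, because stray crystals will swamp tissue levels. Weigh samples and store at minus 80°C.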